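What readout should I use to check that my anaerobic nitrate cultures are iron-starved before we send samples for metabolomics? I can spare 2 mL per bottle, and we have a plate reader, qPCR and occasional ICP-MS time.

Use RT-qPCR of two or three iron-repressed genes, backed by an iron add-back test. Transcripts tell you whether the cells are responding to a shortage, while a growth response tells you whether that shortage is limiting them.

Choose iron uptake genes and, if your organism has one, an iron-responsive small RNA. PrrF, feoB and phuR suit P. aeruginosa, while RyhB and fepA suit E. coli. Compare with iron-replete anaerobic cultures at the same growth phase, normalising to two stable references. Around fivefold or greater induction across markers is persuasive, though there is no universal cutoff. An aerobic iron-starved sample makes a useful positive control, though feoB may not rise there.

Withdraw 1 mL by nitrogen-flushed syringe straight into 2 mL of RNAprotect, which usually gives enough RNA at OD 0.2 or above. DNase-treat it and include no-RT controls. Use the remainder for OD and a Griess nitrite assay, because iron shortage can disturb nitrate respiration, and differences in nitrite could affect the metabolome. Take these samples as you quench for metabolomics, then hold the extracts at −80 °C until the qPCR is back.

Do the add-back beforehand on sister bottles, giving one set 10 to 20 µM anoxic ferrous sulfate, or more if you use a chelator, and the other anoxic water. Markers should fall within about an hour, and growth should improve over the next several. If markers fall but growth doesn't change, the cells sense low iron without being limited by it. If they were never induced and growth is normal, add another low-iron passage with washed cells and acid-washed bottles.

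In P. aeruginosa on nitrate, omitting iron can stall growth with little induction, and harsher depletion is then unlikely to help. This may not hold everywhere, so check your sister bottles. If you see it, pilot 10 µM calprotectin in metal-replete medium with 5 µM Fe(II) and 1 mM calcium, looking for induction with continued growth. This protein binds zinc, manganese and nickel as well as Fe(II), so not every metabolite change will reflect iron.

Save ICP-MS for a one-off measurement of iron per unit protein in larger, EDTA-washed pellets, or for tracing contamination in the medium. Cellular iron alone neither confirms nor excludes a starvation response. I wouldn't rely on CAS assays or siderophore fluorescence, since siderophore production often drops without oxygen and a negative result would tell you little.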